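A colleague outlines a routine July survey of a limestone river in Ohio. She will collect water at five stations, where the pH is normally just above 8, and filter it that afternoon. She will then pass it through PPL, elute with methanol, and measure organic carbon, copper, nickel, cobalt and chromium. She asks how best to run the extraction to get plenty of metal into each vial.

The outline needs one more step between filtering and loading: bring the water to pH 2 with trace-metal-grade HCl. Compared with the plan as written, that should double copper and nickel, roughly quadruple cobalt and carbon, and raise chromium by tens of times. Verify this for each metal using replicates from one station at both pH values, with blanks for both. Describe the measurements as metal that PPL extracts at pH 2, because greater recovery is not evidence of preserved native complexes. With those changes, go ahead with the survey.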